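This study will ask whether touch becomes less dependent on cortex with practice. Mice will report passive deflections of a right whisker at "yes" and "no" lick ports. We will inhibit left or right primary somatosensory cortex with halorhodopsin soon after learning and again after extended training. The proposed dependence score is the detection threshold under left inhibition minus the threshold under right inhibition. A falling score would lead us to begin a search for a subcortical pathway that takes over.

Replace the proposed score with separate comparisons of each hemisphere against laser-off trials at both training stages. Left, contralateral inhibition biases mice toward "no", and right, ipsilateral inhibition biases them toward "yes", even without a stimulus. The score adds these shifts together, so it could fall with no change in sensory dependence. Laboratories do not all obtain the same results, and we will establish the pattern in our animals as follows.

1. Each session will have one target, with light on a random 50% of trials. Amplitudes will include zero and values near threshold.

2. We will include sessions with visible light blocked from the brain, and confirm suppression by recording at both stages. Strong deflections can leave residual activity, so success on them will not count as evidence that another pathway has taken over.

3. If right-sided inhibition shifts reports, we will add bilateral inhibition, which largely cancels the bias, and verify that it does so here. Both targets will be mapped and equally lit throughout the trial, using two fibres over thinned skull at 30 mW each.

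4. At each stage we will report raw response curves, false alarms and d′ = z(hit rate) − z(false-alarm rate), with z converting a proportion to a standard normal quantile. Threshold confounds bias and sensitivity, and fitted slope does not track sensitivity reliably here. Contralateral inhibition also lowers near-threshold d′, so we will follow that change separately. Evidence of a modest bilateral loss is weak, and we will not adopt this unvalidated measure as a replacement dependence score.

5. A separate cohort will learn the opposite port assignment, to distinguish a favoured answer from a favoured lick direction.

The right hemisphere will qualify as a control only if confirmed suppression leaves "yes" reports and false alarms unchanged within narrow confidence intervals. We will not launch the subcortical search on a shrinking threshold gap alone.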